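"We removed the helper T cells and the tumor grew no faster, so they weren't protecting the mouse." That sounds reasonable, but the removal uses an antibody against CD4, and with the myeloma MOPC315 this antibody can itself slow growth, probably because the tumor carries CD4 as well. Lost immunity is masked.

The general trouble is that we name a molecule after the cells where we first met it, and then forget that other lineages can make it.

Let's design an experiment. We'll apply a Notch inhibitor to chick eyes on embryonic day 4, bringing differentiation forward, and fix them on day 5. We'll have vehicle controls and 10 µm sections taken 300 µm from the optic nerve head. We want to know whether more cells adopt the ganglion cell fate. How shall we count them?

We need a molecule to stand for one lineage while several are emerging, and anything that shares it will have its response credited to that lineage. You might reach for neurofilament-M or RA4. Either would be our CD4, with other precursors in the tumor's place, although here the sharing is established: every neuronal class expresses them transiently. More neurons of any kind would read as more ganglion cells. Nor can you trust a cell because it's heading for the vitreal surface, since amacrine and horizontal precursors go there too.

Instead, match embryos by stage, stain for Islet1 at 1:50 and Prox1 at 1:5,000, and count nuclei with the first but without the second. Cholinergic amacrine cells normally begin to satisfy that rule around day 6, and our treatment could bring them in sooner. So even on day 5, exclude choline acetyltransferase-positive cells in both groups, or cross-check with Brn3a.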